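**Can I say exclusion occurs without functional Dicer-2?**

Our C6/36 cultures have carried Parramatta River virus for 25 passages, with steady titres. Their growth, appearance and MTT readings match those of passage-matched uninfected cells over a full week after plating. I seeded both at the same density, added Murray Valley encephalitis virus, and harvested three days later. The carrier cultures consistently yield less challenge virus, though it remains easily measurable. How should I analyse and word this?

A lower yield from pre-infected cells can come about because the resident virus interferes with the incoming one, or because it has made the cells too ill to support replication. The second possibility matters chiefly during acute infection of RNAi-deficient lines such as C6/36, where a normally harmless virus can cause severe damage within a week.

Your cultures are stable carriers whose growth, appearance and metabolism stay normal for longer than the assay lasts. You can therefore read the reduction as exclusion and analyse it in the standard way.

1. Pair each carrier culture with the uninfected control challenged in the same experiment.
2. Convert the challenge-virus titres to log10 values and average any technical replicates, so that each independent experiment contributes one value per condition.
3. Subtract the carrier value from the control value. This gives log10(challenge-only titre / pre-infected titre).
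4. Calculate the mean of those differences and its 95% confidence interval. If you want a significance test, use a paired t-test on the log titres.
5. Raise ten to the power of the mean and of each interval limit to express the result as a fold reduction.
6. Plot the individual experiments, mark the detection limit, and put relative viability next to them. Your existing MTT readings supply this as 100 × carrier signal / uninfected signal.
7. State the passage number, seeding density, challenge dose and harvest time.

Provided the interval for the log difference lies above zero, you can write: "Persistent infection reduced challenge-virus yield in healthy C6/36 cells, showing that exclusion can occur without functional Dicer-2."

That sentence leaves room for RNAi to add further suppression in competent cells. The size of your effect also applies specifically to persistent infection, since carriers generally produce much less resident virus than freshly infected cultures do. For the question you asked, your design is sound.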